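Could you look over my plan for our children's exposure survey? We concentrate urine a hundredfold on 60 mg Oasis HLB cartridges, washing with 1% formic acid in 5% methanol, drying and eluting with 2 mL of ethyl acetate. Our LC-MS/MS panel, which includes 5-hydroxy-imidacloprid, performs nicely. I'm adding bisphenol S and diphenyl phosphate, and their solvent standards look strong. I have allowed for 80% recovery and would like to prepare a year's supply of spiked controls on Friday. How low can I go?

Please hold off on that batch, because 80% could be far too optimistic. With an acidic wash and ethyl acetate, HLB can lose some acidic or phenolic compounds almost entirely while the rest look fine. Both your additions are at risk. Bond Elut Plexa may suit them better, but could cost you most of your 5-hydroxy-imidacloprid. The evidence is narrow, so spend Friday checking both sorbents.

First, make one urine pool. For each sorbent, run blanks alongside three aliquots given the complete analyte mix before extraction and three given it afterwards. This comparison matters more than anything else below.

Second, work out each recovery as 100 times the pre-extraction spike area over the post-extraction spike area. Your pool may well contain both new compounds already, in which case spike labeled analogs. Treat results much higher than 100% as possible interference.

Third, inject the load effluent, the wash and a follow-up elution in methanol or ammoniated methanol. The first two reveal weak retention, and the last reveals incomplete release.

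Fourth, use those results to pick a sorbent or try another eluent. A basic or methanolic one might let you keep HLB. Simply enriching the controls won't help you detect anything in the children. If every option loses something, protect the analytes for which sensitivity matters most and buy matching labeled standards for those that recover poorly.

Fifth, try washes containing 10%, 15% and then 20% methanol, settling below the point where any compound declines. Watch weak bases especially closely.

Sixth, test precision near your intended low control, and determine the matrix factor in dilute and concentrated urines by dividing the post-extraction spike area by the solvent standard area. At hundredfold concentration, suppression alone can remove nine tenths of a signal. Multiply fractional recovery by matrix factor, then divide your solvent-based urine limit by that product to estimate how low you can go.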